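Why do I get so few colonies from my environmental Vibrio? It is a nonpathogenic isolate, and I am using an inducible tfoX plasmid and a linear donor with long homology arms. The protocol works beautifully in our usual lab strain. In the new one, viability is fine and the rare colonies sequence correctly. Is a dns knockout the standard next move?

There is a cheaper test to run first. Competence also depends on QstR, which some strains seem to underproduce, and knocking out dns cannot supply missing uptake machinery. Build one inducible tfoX-qstR operon and test it beside tfoX alone and empty vector, with equal DNA and your lab strain as a control. Compare resistant colonies per viable cell across replicates on a log scale. Rare, real transformants like yours are the most promising starting point, whereas strong or completely negative strains may gain nothing. Improvement can reach two orders of magnitude, though the evidence is sparse.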